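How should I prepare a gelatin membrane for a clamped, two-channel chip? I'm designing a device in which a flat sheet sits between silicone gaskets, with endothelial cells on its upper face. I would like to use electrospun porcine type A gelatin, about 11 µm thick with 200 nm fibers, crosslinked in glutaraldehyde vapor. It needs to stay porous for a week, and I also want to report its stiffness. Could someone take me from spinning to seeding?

**Best answer:** First find out whether you need a temporary backing. Humid vapor can fuse bare gelatin fibers, and such thin sheets can tear during assembly. On thick polyvinylpyrrolidone (PVP) fibers, gelatin retains its fiber shape and diameter through 60–120 minutes over 15–25% glutaraldehyde at room temperature. The PVP, which possibly draws moisture away from the gelatin, collapses into a brittle film.

1. Spin about 175 µm of PVP. One recipe uses 1.3 MDa polymer at 10% w/v in ethanol, 5 mL/h and 10 kV, at 30 °C and 20% relative humidity.

2. Add 11 µm of gelatin, using 12% w/v in 90% v/v acetic acid at 0.6 mL/h and about 15 kV. Make bare and foil-backed samples in the same session.

3. In a fume hood, close each type in its own identical jar over 25% v/v aqueous glutaraldehyde for 90 minutes at room temperature. The PVP-backed gelatin then lasts more than a week in buffered saline. Sixty minutes is insufficient, and even two hours over 15% gives a day at most.

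4. Compare fiber diameter and pore area by scanning electron microscopy as spun, after crosslinking and after washing. Try clamping each type.

5. Assemble the backed version dry, with gelatin facing the cell channel and no sharp bends. Immerse it and fill both channels to dissolve the PVP, which lacks the amines that glutaraldehyde crosslinks. Check that the gaskets still seal.

6. Quench, for example with 2 M glycine for four hours. Wash twice in buffered saline and soak in medium before seeding.

7. Measure stiffness wet, with the backing gone. The dry crosslinked stack is at least ten thousand times stiffer.

Hold jar size, mat area and backing thickness constant between batches. Build with bare gelatin if it remains fibrous and clamps intact. Otherwise, begin with the PVP stack.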